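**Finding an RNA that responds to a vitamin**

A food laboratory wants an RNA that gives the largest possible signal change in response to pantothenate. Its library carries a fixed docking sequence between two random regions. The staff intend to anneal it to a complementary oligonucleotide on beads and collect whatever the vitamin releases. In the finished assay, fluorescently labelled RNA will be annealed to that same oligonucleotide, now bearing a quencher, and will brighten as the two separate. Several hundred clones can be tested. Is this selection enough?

It is, and ordinary Capture-SELEX is the right choice. A second selection on a ligand column earns its cost when the aim is the strongest riboswitch inside a cell. There, an aptamer that buries its docking sequence in its own fold may regulate very well, yet wash off the capture beads. This assay, however, requires the RNA to pair with the very oligonucleotide used for selection. An RNA that cannot dock would never be quenched, so losing it costs nothing.

Proceed as usual.

1. Anneal the library to the capture oligonucleotide and immobilise it on beads, using the buffer and temperature intended for the assay.
2. Wash away unbound and loosely held RNA. Make one elution with buffer alone to measure spontaneous release.
3. Elute for five minutes with roughly 100 µM pantothenate. Reverse transcribe, amplify and transcribe the released material, and save a sample of every round.
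4. Repeat for about seven rounds. Stop when release by the vitamin has clearly risen for two rounds, because a single sequence can soon take over.
5. Clone from the final pool and from one about two rounds earlier. Begin with around 100 clones from each, and sequence them to avoid preparing duplicates.
6. Anneal each labelled candidate to the quencher strand. Divide its background-corrected fluorescence with pantothenate by that without, and rank the candidates by this ratio.
7. Prepare the leaders afresh, measure their dose responses, and check them against related compounds and real food extracts.

The close match between selection and use matters most here. Both demand an RNA that holds the oligonucleotide until the ligand arrives and then lets go. The laboratory can therefore devote its entire testing capacity to the capture pools.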